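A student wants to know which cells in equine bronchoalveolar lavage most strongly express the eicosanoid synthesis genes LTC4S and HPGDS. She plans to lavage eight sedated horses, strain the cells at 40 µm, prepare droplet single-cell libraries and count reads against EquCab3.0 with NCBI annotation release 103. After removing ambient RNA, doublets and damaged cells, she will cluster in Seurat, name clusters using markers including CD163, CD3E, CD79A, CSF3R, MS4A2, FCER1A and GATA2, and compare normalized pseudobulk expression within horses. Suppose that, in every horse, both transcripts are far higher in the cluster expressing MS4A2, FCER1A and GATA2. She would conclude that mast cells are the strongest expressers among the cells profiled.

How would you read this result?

Between the airway and the droplet, a lavaged cell is washed in saline, held, strained and usually centrifuged. Mast cells may release some granules along the way, but this does not ordinarily remove their messenger RNA or erase their identity. Handling mainly induces immediate early and stress genes, and is unlikely to create a large excess of both LTC4S and HPGDS in one population in all eight horses. Single mast cells also pass easily through a 40 µm strainer.

Eosinophils fare worse. They contain little RNA and abundant ribonucleases, so they often disappear during capture or filtering, and they can express these genes. Their loss would undermine a claim about every cell in the airway, but the student restricts her conclusion to the cells profiled.

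The cluster's identity deserves a look, since basophils also express MS4A2, FCER1A and GATA2. However, mast cells are a regular component of equine lavage, at roughly a few percent or less, whereas basophils are not normally an appreciable population. Mast cells are therefore much the likelier source. The naming markers are also separate from the two genes being tested, so the label does not assume the answer.

Incomplete horse annotation could lose reads at transcript ends, but that would generally affect a given gene across all clusters. Ambient RNA and doublets are addressed, and their remnants would tend to blur the contrast. Abundant macrophages might contribute more transcripts in total, and RNA does not establish eicosanoid output, but her claim concerns only normalized expression.

I would accept the reading that mast cells are the strongest expressers of both transcripts among the cells profiled, and go ahead as planned. Given a large difference within every horse, I am fairly confident that the risk of a handling artefact or mistaken identity is small.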